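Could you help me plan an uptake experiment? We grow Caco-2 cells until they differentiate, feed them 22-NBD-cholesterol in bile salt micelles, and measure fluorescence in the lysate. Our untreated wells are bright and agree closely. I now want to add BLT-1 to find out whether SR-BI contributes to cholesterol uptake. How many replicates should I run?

The NBD label is what catches my eye, because it can conceal SR-BI activity however many replicates you run. With micelle-fed Caco-2 cells, expect BLT-1 to leave that signal near 100% of vehicle while lowering 21-methylpyrenyl-cholesterol uptake by over 60%.

1. Make the pyrene analogue or radiolabelled cholesterol your main tracer.
2. Pilot it alongside NBD in 5 mM taurocholate mixed micelles, with vehicle or 10 µM BLT-1. Use fluorescent probes at 5 µM.
3. Wash with buffer containing 2 mM taurocholate, lyse in 0.5% SDS, and read against standards in lysate. Excitation/emission is 330/400 nm for pyrene and 470/530 nm for NBD.
4. Calculate replicates from the responsive tracer's effect and variance. If neither responds, check inhibitor activity and SR-BI expression.

The evidence is limited and labs disagree, so confirm this pattern in your cells. NBD uptake can fall with high-dose ezetimibe in Caco-2 cells and with SR-BI deletion in mouse macrophages. Before calling it a passive control, test its response to carriers, ezetimibe and knockdown of SR-BI or NPC1L1.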